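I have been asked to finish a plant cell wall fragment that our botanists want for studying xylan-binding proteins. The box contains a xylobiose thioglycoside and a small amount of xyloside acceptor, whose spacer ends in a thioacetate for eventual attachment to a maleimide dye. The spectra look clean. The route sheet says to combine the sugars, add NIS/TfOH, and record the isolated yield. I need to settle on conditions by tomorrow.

The hydroxyl looks unremarkable, but what else will the promoter meet? There is sulfur in the spacer as well as in the donor. I would normally dismiss a thioester as a poor nucleophile, yet acceptors like this can give hardly any glycoside when they are present during activation. The likely reason is that the thiophile attacks them too. Simply swapping to p-TolSCl/AgOTf would leave the same exposure.

So I will change the sequence and spend the promoter on the donor before the acceptor goes in. That could make the difference between traces and something near 70%.

I will pilot it with 0.050 mmol of donor in 0.5 mL of dry dichloromethane, stirred for half an hour with activated 4 Å sieves. At −78 °C, I will deliver 0.15 mmol of AgOTf in 1:1 ether/dichloromethane straight into the liquid. Five minutes later comes 0.050 mmol of p-toluenesulfenyl chloride from a microsyringe. I must resist rounding that up, because leftover reagent defeats the purpose.

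I want to see the color go within seconds and the donor spot within roughly ten minutes. If either lingers, the acceptor stays in its vial while I check reagent quality. If both clear, I will trickle 0.045 mmol of acceptor in dichloromethane down the cold glass and let the bath reach −20 °C over an hour. When the acceptor is used up, I will quench with diisopropylethylamine, filter through Celite, and purify.

Before recording a yield, I need the trisaccharide mass and evidence that the thioacetate survived, namely a proton signal around 2.3 ppm and a carbon signal around 195 ppm.

There is little precedent to tell me how these particular xylosides will behave, so I will budget on 50% until I have weighed the pilot product. My remaining worry is the lifetime of the activated donor. If it decomposes too soon, I will make the imidate or put the thioacetate on after coupling.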